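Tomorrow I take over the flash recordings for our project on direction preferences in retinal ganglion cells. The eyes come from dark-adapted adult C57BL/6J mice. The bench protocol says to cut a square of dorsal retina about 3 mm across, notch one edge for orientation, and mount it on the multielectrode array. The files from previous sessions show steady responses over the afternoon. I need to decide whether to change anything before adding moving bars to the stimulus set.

A notched square would worry me in a chick preparation. There, corners and other small injuries tend to set off spreading depression, which travels across the tissue and suppresses its light responses. I would cut a rounded piece and keep the orientation in a drawing. But these eyes are from mice, whose retina does not normally need that precaution. The square can stay, and the notch is useful because I must relate each preferred direction to the axes of the eye.

My plan is therefore the usual one.

1. I will oxygenate our normal recording solution and set up the dissection under infrared light to preserve dark adaptation.
2. I will mark dorsal before removing the eye, and write down whether it is the left or the right.
3. With the eye submerged, I will remove the cornea, lens and vitreous, then ease the retina away from the pigment epithelium while keeping track of my mark.
4. I will cut the 3 mm dorsal square with clean strokes and notch the dorsal edge off centre, so that I can tell if the piece has flipped.
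5. Touching only the margin, I will transfer it and lay it ganglion-cell-side down on the electrodes, securing it as we normally do.
6. I will photograph the notch relative to the array under infrared, so that screen directions can be converted to retinal directions.
7. I will start warm, oxygenated perfusion and let the tissue settle until its flash responses are steady.
8. I will run the bars in shuffled order and repeat the flashes at the end to confirm that the preparation has held up.

Nothing here calls for a different outline. I will follow the existing dissection and spend today's spare time checking that the projector optics do not mirror the bars.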